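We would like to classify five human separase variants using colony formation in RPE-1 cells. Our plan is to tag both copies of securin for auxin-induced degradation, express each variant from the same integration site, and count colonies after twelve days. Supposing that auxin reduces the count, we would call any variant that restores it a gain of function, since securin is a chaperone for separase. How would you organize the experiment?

The protein you are degrading is separase's inhibitor as well as its chaperone, so lost colonies could reflect either too much activity or too little. In W303 budding yeast at 25°C, securin-degron cells suffer from too much, and an allele that partly rescues them harms the deletion strain. That pattern may not extend to human cells, but it makes reversed scoring a risk to check.

Before making the variant lines, integrate wild-type separase and an empty cassette at your chosen site. Confirm expression and securin depletion, then count colonies from both lines with and without auxin. Add a characterized, mildly impaired variant if one is available, to test the opposite direction.

If extra wild-type separase restores colonies, that points to the shortage you have assumed. If counts do not move, do not infer activity from this assay. If it lowers counts only on auxin, reverse your scoring, and call variants that yield more colonies than the wild-type line probably less active and those that yield fewer probably more active.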